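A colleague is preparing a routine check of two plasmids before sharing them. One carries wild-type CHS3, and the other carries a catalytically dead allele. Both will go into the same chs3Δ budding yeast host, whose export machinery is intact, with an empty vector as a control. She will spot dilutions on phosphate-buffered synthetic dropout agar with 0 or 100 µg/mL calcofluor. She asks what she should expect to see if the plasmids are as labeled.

She should see a clear split. Wild-type CHS3 restores chitin synthesis and makes the host sensitive, so those spots should grow poorly on the dye. Cells with the dead allele should remain resistant and resemble the empty-vector control. All three should grow on the dye-free plate.

Calcofluor plates need more care when the aim is to detect a little restored chitin in an export-blocked strain. There, YPD with 50 µg/mL can hide a weak suppressor, and limited evidence suggests that YPD with 100 µg/mL can inhibit a trafficking mutant that has gained no chitin. Her dose might bring that second concern to mind.

However, she is comparing a working enzyme with an inactive one in a single host, with no differing trafficking mutations and no modest effect to resolve. Buffered synthetic medium with 100 µg/mL works for strong differences between CHS3 alleles in the same host. Extra media and a chitinase digest would add nothing that this check needs. She should run it as planned and send the plasmids if the expected split appears.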